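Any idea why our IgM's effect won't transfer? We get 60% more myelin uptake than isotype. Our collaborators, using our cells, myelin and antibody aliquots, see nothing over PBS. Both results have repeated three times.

My best bet is that the different controls explain it. You compare against isotype and they compare against PBS, so if your isotype suppresses uptake, you could both be right about an antibody that does nothing. An isotype sitting about 40% below PBS would produce your whole effect. Control IgM can lower myelin uptake over a 24-hour assay even when it looks harmless early on, though that may not hold for every product. Azide in a commercial control can also do it, especially when a dilute stock means adding a lot.

Check any old plates with untreated wells, then have both labs run PBS, isotype and antibody together, using your isotype vial. Judge increased uptake against PBS and specificity against the isotype. If the isotype falls below PBS and the antibody matches PBS, your 60% reflects suppression by the control, so exchange both antibodies into the same azide-free buffer and try a second control IgM. If the antibody beats both controls only in your lab, the difference is in the protocol.

In that case I'd suspect serum first. IgM promotes myelin uptake largely through complement and CR3, so heat-inactivated, poorly stored or absent serum could erase the effect. Send them your serum and compare it untreated and heated at 56°C for 30 minutes. Adding this to the same plate saves a round.

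Next comes timing and readout. A late endpoint or too much myelin can let controls catch up, and percent positive saturates before signal per cell does. IgM can also clump myelin onto the cell surface, which may count as uptake in your assay but wash off in theirs. Swap raw data, match the dose and timing, and include cytochalasin D to show how much signal is just binding.

Finally, IgM can lose activity through shipping or refreezing, so have them return an aliquot to test beside yours. If all of that matches, have one person run the assay in the other lab, and hold off quoting the 60% until it survives both controls.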